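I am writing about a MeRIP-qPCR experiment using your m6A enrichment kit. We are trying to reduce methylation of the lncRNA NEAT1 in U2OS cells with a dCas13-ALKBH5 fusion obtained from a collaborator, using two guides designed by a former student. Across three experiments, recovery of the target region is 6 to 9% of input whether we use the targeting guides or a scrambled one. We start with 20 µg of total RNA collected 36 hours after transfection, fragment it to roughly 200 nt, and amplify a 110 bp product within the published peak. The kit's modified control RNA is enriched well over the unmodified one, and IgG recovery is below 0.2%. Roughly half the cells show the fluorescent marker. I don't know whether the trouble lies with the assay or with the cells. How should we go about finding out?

The cells or the editor are the likelier problem. Your controls show that the IP works, although they don't show that it can detect a modest change in NEAT1.

To separate the two, treat cells with a METTL3 inhibitor such as STM2457 (5 to 10 µM for 48 hours) alongside DMSO. In the same experiment, sort marker-positive cells for each guide, scaling up to keep RNA inputs matched.

- If sorting reveals a decrease, untransfected cells were masking it. A 40% reduction in half the cells only takes 8% recovery to 6.4%, within your scatter. Sort or select from then on.
- If only the inhibitor works, check the editor. NEAT1 is nuclear, so stain for the fusion and add an NLS if it is cytoplasmic. Confirm that the guides are antisense and carry the repeat for your Cas13, then test binding by RIP-qPCR. If they bind, tile new guides over and around the site. Ask which construct you have, since dLwaCas13a on a short linker to just the ALKBH5 catalytic domain may need the spacer to cover the methylated A itself.
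- If neither works but a known methylated mRNA responds to the inhibitor, your region may be reporting background or METTL3-independent signal. Compare it with a NEAT1 region outside any peak.

Neighbouring m6As can also keep a 200 nt fragment precipitating after one is removed, so use SELECT on individual sites before abandoning the guides. Your collaborator's best validated guide would make a useful positive control.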